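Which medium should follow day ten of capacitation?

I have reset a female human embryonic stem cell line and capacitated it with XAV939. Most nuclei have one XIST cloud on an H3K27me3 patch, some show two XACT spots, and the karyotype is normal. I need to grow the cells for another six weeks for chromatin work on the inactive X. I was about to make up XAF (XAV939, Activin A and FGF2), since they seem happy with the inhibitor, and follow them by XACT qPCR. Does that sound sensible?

Use E8 instead. Keeping Wnt inhibited does not protect the new inactive X. Expect erosion, meaning the gradual loss of inactivation, to affect very roughly twice as many cells in XAF within three weeks. By about seven weeks XIST can be undetectable there, while E8 cultures still express it. Your schedule comes uncomfortably close to that. Nobody knows which difference between the media is responsible.

Also drop XACT qPCR as your readout, because it can go down as erosion goes up. Your nuclei with two XACT spots still count as inactivated if they have XIST overlapping H3K27me3, since XACT sometimes stays on after the chromosome is newly silenced.

Here is what I would do:

1. Bank part of the culture today, keeping RNA and fixed coverslips for reference.
2. Put the remainder in E8 on Geltrex under 5% oxygen, and change the medium every day.
3. Use TrypLE or 0.5 mM EDTA for passaging, followed by 24 hours in 10 µM ROCK inhibitor. Whether these details influence erosion is untested.
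4. Measure XIST against today's RNA every few splits. Expression alone cannot prove inactivation, as naïve cells also make it.
5. Combine H3K27me3 staining with XIST and XACT FISH today, halfway through and at collection. The eroded cells are those with neither domain and with biallelic XACT. Karyotyping will not reveal them.
6. Collect sooner than six weeks if you can, and go back to the bank if their proportion rises steadily.

You may have heard that old E8 cultures are mostly eroded. That is true: E8 delays the process and cannot undo it. The evidence is also sparse, especially at later times, so consider scoring part of your batch in each medium.

Finally, verify any gene you need silent with nascent RNA-FISH, don't assume the choice of X was random, and remember that resetting leaves most imprints erased.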